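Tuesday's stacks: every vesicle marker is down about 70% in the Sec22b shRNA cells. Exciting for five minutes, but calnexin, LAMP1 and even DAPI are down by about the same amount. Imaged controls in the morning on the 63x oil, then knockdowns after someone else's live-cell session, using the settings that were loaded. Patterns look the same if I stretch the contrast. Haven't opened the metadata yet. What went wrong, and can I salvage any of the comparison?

Almost certainly I inherited the live-cell settings, probably lower laser power or exposure, since Sec22b knockdown wouldn't dim DAPI by 70%. I'll compare the metadata first for power, gain, exposure, pinhole, objective and bit depth. If those match, I'll suspect poor oil contact or a moved correction collar, then staining. Imaging both slides back to back will settle it, because a difference that persists points to sample preparation.

Tuesday's intensity comparison is unusable, and normalising to DAPI won't fix it because channels scale differently. Distribution and colocalisation may survive if sampling matches and signal is adequate, but vesicle counts will be biased against dim objects.

I'll keep the slides cold and dark and reimage fresh fields this week, reloading settings from a control file and alternating conditions.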